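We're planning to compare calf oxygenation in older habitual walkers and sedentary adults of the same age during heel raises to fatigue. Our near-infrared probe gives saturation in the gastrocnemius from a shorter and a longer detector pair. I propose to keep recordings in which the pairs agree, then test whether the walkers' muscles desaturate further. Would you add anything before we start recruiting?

The usual approach treats agreement between pairs as proof that surface tissue has been cancelled, but two readings can agree because they share a bias. In the rectus femoris of lean athletes cycling to exhaustion, shorter and longer pairs give similar falls, and people with thicker fat still show smaller ones. Whether calves follow that pattern isn't established, so build the check into your study.

Measure the fat at the calf probe site in all participants, slim ones included. Skinfold calipers are a practical choice. Use a single heel-raise protocol and subtract saturation at fatigue from its baseline value. Then plot each person's fall against thickness, marking the activity groups and comparing within sex where possible. Look at the trend inside each group, where fitness is more alike, and see whether the groups differ in thickness.

A level trend counts as reassurance only with narrow confidence limits. If thicker fat goes with smaller falls, first try matching walkers to sedentary participants on thickness, or add it to your regression. Report the group difference both before and after that step.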